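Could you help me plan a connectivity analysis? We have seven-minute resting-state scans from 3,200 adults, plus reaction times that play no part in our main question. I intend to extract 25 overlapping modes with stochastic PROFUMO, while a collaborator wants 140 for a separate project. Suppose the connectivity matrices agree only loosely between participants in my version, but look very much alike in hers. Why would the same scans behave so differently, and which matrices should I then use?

Choose between the fits by cross-validated prediction of reaction time, because agreement between people does not establish accuracy.

In cohorts like yours, raising the count from 25 to 140 can make connectivity far more similar across people, even with short scans. Coarse modes merge temporally distinct subcomponents, while the larger fit keeps the broad networks and adds modes that represent most of those subcomponents better. Whether that explains the agreement is unsettled. Separating signals may remove spurious edges, or participants may simply shrink more toward the group prior.

Here is my plan. Its settings and selection rule are workable defaults that have not been proven best.

1. Smooth to 5 mm FWHM and run both fits. Allow up to about nine days on 10 cores, with 90–100 GB of memory, for the larger one. Stay with the stochastic version, since classic PROFUMO can eliminate all but about 40 modes.
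2. Count non-empty, non-artefactual modes in the group and in individuals. Treat subject-to-group map similarity below about 0.1 as noise, and above 0.99 as reversion to the prior.
3. If few extras survive, check for uneven smoothness between cortex and subcortex and for subject-level SVD reduction. These may affect survival, as may sample size and the amount of smoothing. If nothing helps, keep 25.
4. Pair the maps across fits. Retain matched and added modes, including the edges between them.
5. Compute partial correlations with a Tikhonov parameter of 0.01 and Fisher-transform them.
6. Predict reaction time from each set of edges, using identical folds.

If a conclusion will rest on the agreement, also regress both sets of maps onto split halves of held-out participants' scans, without the connectivity prior. Compare consistency and identification of individuals, for all edges and for matched modes alone. Disregard the consistency if its gain vanishes or identification worsens.

Then use the matrices that predict reaction time better.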